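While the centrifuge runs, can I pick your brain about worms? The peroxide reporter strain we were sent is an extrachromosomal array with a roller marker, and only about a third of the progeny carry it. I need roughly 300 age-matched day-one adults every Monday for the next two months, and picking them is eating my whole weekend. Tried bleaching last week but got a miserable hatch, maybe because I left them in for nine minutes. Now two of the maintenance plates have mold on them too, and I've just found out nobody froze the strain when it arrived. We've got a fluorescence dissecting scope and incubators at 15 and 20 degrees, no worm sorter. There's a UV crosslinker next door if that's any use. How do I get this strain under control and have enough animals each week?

Freeze it first, then switch to timed egg lays.

- Move 20 rollers to clean plates, transferring again the next day to escape the mold. Freeze freshly starved L1s in 15% final glycerol, test-thaw a vial, and keep a 15°C backup.
- On Friday morning, let 80 to 100 young adult rollers lay for three hours, then remove them. At 20°C, roughly 1,200 eggs should give 400 adult rollers on Monday. If they lag, start Thursday evening.
- Pick under fluorescence or, for imaging, mount them unsorted and skip the negatives.
- Nine minutes probably killed your eggs. Stop bleaching when adults break open, around four to five minutes, and wash three times.

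UV integration and outcrossing take six weeks or more, so only bother if the project will continue. Ask the sender whether an integrated line exists.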